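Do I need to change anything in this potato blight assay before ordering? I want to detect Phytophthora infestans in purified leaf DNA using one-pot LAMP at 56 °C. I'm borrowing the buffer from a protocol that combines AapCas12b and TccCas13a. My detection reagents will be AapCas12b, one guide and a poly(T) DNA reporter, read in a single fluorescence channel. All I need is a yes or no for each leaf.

Your detection reagents are fine as listed.

There is a catch in the kind of protocol you are borrowing from. Once AapCas12b finds its target, it cuts many RNA reporters as well as DNA ones. When it shares a tube with TccCas13a and a mixed-base RNA reporter, it can make the second target look present. Some groups encounter this and others don't, so anyone combining them should try the Cas12b target alone in the full mix and watch the RNA channel.

Your tube has one detection enzyme and one reporter, made of DNA. There is no RNA channel to light and no second target to miscall. Cutting poly(T) is exactly the job you want AapCas12b to do, so you have nothing to gain from a different enzyme or reporter on this account.

Order what you planned and validate it in the ordinary way, with known positive DNA, healthy leaf DNA, a no-template reaction and a dilution series. Then call leaves positive when they exceed your validated threshold.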